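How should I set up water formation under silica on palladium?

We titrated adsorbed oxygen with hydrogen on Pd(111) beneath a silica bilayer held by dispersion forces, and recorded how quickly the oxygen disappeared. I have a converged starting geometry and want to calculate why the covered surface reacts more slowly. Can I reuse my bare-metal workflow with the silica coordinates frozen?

Best answer: Frozen silica cannot rise over intermediates, and it locks in an alignment with the metal that you haven't measured. That alignment can change individual barriers by around 0.7 eV.

Calculate two complete pathways instead. Let all silica coordinates relax in the first. In the second, keep the silica's initial x and y but release z. Include hydrogen passing through both silica layers, since endpoint energies miss those barriers. Then solve the kinetics separately for each pathway. Matching oxygen removal rates mean the choice matters little here. Otherwise, report both as limits.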